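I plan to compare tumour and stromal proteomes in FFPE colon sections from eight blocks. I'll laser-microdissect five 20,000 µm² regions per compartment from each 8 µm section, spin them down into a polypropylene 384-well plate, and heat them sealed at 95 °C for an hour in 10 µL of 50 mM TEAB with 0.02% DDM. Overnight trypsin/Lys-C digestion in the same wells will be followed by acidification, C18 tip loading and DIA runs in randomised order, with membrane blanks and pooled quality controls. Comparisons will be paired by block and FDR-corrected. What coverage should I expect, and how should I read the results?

Each region contains about 0.16 nL of tissue, so I have perhaps 15 to 30 ng of protein in a tumour well and less readily extractable protein in stroma. On a sensitive modern instrument, roughly 3,000 to 5,000 protein groups per tumour region and 1,500 to 3,500 per stromal region seem reasonable, though instrument and block age could shift those estimates considerably.

Bulk FFPE extraction often depends on strong detergent and cleanup, but my pieces are thin and sit in a large excess of buffer. An hour at 95 °C followed by overnight digestion should release enough peptides despite incomplete crosslink reversal. Adsorption is limited by DDM and single-well processing, and 10 µL under a proper seal leaves a margin against evaporation. A piece that misses its well should be obvious from its resemblance to the membrane blanks, while randomisation and pooled controls cover drift.

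Interpretation needs more care, because ordinary normalisation assumes broadly similar samples. Equal areas of tumour and stroma contain different amounts of cells and matrix, so higher nuclear or ribosomal signals in tumour may partly reflect cellularity. Crosslinked collagen will probably be under-recovered, and a protein undetected in weaker stromal samples need not be absent. Epithelial keratins and EPCAM should favour tumour, with collagens, decorin and vimentin favouring stroma. None of this undermines a comparison of compartments, but it limits claims about regulation within cells.

I'll go ahead unchanged. The five regions are subsamples, so the paired analysis rests on one summary per compartment per block, giving eight pairs. I'll read consistent, FDR-supported differences as relative enrichment in the extractable proteome, and treat small nonsignificant differences as unresolved.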